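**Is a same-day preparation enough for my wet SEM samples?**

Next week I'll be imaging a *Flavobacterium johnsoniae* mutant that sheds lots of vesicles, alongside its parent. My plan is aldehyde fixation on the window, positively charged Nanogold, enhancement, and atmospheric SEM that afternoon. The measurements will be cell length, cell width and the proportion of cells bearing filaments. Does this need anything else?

**Best answer:** Your plan covers it. The time to add something is when you want to count released vesicles in these images. Gold leaves them indistinct even in a strain like yours, and making them countable takes the full modified NCMIR heavy-metal counterstain, including a night in uranyl acetate.

All three of your measurements concern cell outlines or filaments, which enhanced gold shows clearly. Heavy shedding doesn't change that requirement.

Grow both strains overnight on their windows and process them in place. Fix for 30 minutes in 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4, using a fume hood. Give them 20 minutes in 6 µM positively charged 1.4 nm Nanogold and 10 minutes of enhancement at room temperature, rinsing with double-distilled water between treatments. Put them in glucose solution to scavenge radicals during imaging.

An empty-looking background won't tell you anything about shedding, but you aren't measuring that. Keep your afternoon booking and use gold alone.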